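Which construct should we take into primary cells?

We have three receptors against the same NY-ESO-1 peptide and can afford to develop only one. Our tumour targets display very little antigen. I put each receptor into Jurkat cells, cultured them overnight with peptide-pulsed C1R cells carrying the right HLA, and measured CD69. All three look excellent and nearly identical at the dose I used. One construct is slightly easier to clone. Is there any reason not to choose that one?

Choosing now could commit you to the least sensitive receptor, just when scarce antigen makes sensitivity important. CD69 builds to a plateau, and overnight the weaker lines have time to join the strongest there. Receptors about tenfold apart in early sensitivity can finish level. **Repeat the comparison with a 4-hour coculture before you choose.**

1. Check that the lines have comparable surface CD3 and comparable tetramer binding relative to CD3.
2. Pulse the C1R cells with a peptide dilution series covering several orders of magnitude. One dose can rank responses, but cannot tell you how much more antigen a receptor needs.
3. Combine 100,000 Jurkat cells with 50,000 C1R cells per well, in triplicate. Include vehicle-treated C1R cells and receptor-negative Jurkat cells.
4. Put each line on plate-bound anti-CD3 too.
5. Stop everything at 4 hours, including the anti-CD3 wells. Left overnight, that control could make a generally slow line look normal.
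6. Stain for viability, CD69, CD3 and CD20. Gate on live CD20-negative cells, then record CD69 intensity and percentage positive.
7. Pick a response level on the rising part of all three curves. Divide the dose each receptor needs to reach it by the dose the best one needs.

If the anti-CD3 responses match, favour the receptor needing the least peptide. If they differ, you may be ranking the host lines' signalling capacity. Should the receptors still tie, sample earlier or measure CD3ζ phosphorylation before letting convenience decide.

The 4-hour figure rests on little evidence, so check it in your system with a pilot at 2, 4, 6 and 20 hours. You want the best line clearly above background and still climbing. Your primary cells will need a separate time course.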